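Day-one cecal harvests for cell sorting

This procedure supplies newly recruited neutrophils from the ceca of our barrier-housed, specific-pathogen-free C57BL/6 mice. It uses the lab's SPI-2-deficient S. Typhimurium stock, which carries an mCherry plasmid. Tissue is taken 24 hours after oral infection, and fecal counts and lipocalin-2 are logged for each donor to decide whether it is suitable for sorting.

1. Verify that the stock is already ampicillin-resistant, because leftover drug could suppress it.
2. Gavage 20 mg ampicillin sodium salt in 50 µL sterile water once. Do not substitute streptomycin, which can leave donors fully colonized but almost uninflamed at harvest despite functional SPI-1.
3. Allow 24 hours for the microbiota to be disrupted, then administer 5 × 10^7 CFU orally.
4. Require lipocalin-2 to climb from a low preinfection value to well above 200 ng/g, since counts cannot establish colitis.
5. Pilot each new colony with cecal histology, because the supporting evidence is limited and microbiotas vary.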